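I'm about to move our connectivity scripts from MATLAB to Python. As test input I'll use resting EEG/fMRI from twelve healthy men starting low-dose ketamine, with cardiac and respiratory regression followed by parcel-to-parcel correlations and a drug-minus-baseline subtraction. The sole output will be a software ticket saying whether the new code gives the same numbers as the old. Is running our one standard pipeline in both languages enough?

Yes. Comparing clean-ups matters when you claim a direction for ketamine's node-to-node effect, since physiological regression gives mostly increases and denoising by independent component analysis gives mostly decreases. Your ticket asks only whether two programs perform the same calculation. They should match whether the correlations reflect neurons or artefacts.

Give both versions identical inputs, regressors, filters and parcels, and set a numerical tolerance beforehand. Compare the cleaned time series, correlation matrices and difference matrices. Trace any mismatch to the earliest stage where it appears, and close the ticket once they agree.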